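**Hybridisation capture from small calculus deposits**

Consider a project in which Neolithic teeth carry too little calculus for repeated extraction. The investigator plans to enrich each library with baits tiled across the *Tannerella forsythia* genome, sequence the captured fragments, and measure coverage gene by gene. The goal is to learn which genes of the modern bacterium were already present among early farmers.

Baits, like aligners, accept similar sequences from related species. Captured reads may therefore belong to *Candidatus* Tannerella abscondita, a widespread relative whose assembled genomes lack prtH and forsylisin. Coverage gaps alone cannot show that *T. forsythia* acquired genes later.

Assemble unenriched data where possible, and cluster the genomes with Tannerella references at 95% average nucleotide identity. Map every captured library first to *T. forsythia*, then competitively across the genus. If substantial numbers of reads move and mismatches fall, damage aside, separate the species. Interpret gaps only after identity is settled.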